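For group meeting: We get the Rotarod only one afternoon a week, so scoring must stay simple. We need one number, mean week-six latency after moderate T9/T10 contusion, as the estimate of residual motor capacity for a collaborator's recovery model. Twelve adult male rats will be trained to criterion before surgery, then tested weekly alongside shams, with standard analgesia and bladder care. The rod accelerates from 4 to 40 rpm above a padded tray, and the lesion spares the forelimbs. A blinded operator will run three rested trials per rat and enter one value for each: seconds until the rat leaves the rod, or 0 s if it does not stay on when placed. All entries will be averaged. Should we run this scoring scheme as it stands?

Latency measures capacity when an animal tries to stay on and comes off because it can no longer keep up. Pretraining establishes that in healthy rats, so does it still hold six weeks after injury? Rest deals with fatigue, blinding with operator bias, and analgesia and bladder care with much of the discomfort.

The spared forelimbs could let a rat hang on and ride around, inflating its time. That's harder for a heavy adult male than for a mouse, but ending the trial at a full passive rotation would cover it at no cost.

Then there's the phrase "leaves the rod." These rats will have had weeks to learn that a now difficult task ends with a soft landing whenever they step off. A rat capable of walking could jump early or refuse placement, and its entry would look exactly like severe impairment. Training before surgery can't exclude a habit learned afterward, and shams don't face the same difficulty.

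Would it matter? If all twelve could manage 80 seconds but three refused, the mean would be 60, and the model would read that quarter as lost motor capacity. Averaging three trials won't remove a consistent refusal. Nor can we discard every zero, because some rats may truly be unable to stand on the rod. We don't know how common either case will be, and a bare number won't let us separate them later.

So I wouldn't run it as it stands. Have the operator add one letter per trial for fall, passive rotation, inability despite trying, or jump/refusal. Average the first three kinds within each rat, keeping true inability as zero, and then average across rats. Treat jumps and refusals as unmeasured capacity, and send their count with the mean, since those rats may differ from the rest.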